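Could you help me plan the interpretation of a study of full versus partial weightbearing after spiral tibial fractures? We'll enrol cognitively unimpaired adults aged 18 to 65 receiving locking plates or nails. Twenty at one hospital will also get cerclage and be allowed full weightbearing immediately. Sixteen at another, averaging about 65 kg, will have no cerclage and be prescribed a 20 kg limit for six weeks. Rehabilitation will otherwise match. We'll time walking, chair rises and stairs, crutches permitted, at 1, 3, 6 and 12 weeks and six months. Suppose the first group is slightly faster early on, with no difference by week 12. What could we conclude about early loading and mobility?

The load you care about starts as an instruction and has to pass through the patient before it reaches the tibia. For someone weighing 65 kg, 20 kg is about 30% of body weight. People can reproduce that while standing on a scale, but they judge force poorly when moving, even with intact cognition. Simply standing evenly puts about 32 kg through each leg, and turns, stairs and chair rises can add much more. As pain fades, many of your restricted patients will probably exceed the limit substantially. Meanwhile, those allowed full loading will divert weight into their crutches and good leg while the fracture hurts.

The groups therefore converge from both directions. As a rough illustration, if restricted patients apply 35 kg and unrestricted patients tolerate 45 kg, an intended contrast of about 45 kg shrinks to 10 kg. That is quite plausible, and nothing you plan to record would reveal it.

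The stopwatch then loses more information, because a patient can move quickly on crutches while barely loading the leg. Restricted patients may also be most careful when watched, so their early slowness could reflect the effort of obeying the instruction. Finally, hospital and cerclage both coincide completely with the prescription, and differences in stability, analgesia or coaching could easily account for a slight advantage.

You could conclude that cerclage plus permission to bear full weight, at that hospital, was associated with slightly faster early mobility and no detectable difference by week 12. You could not conclude that early loading caused the advantage, or that loading matters little, because actual loads may have been similar. Add force-sensing insoles to both groups during the tests and, ideally, at home for the first six weeks, recording peak load, loaded steps, pain and crutch use. To isolate the prescription's effect, randomise it within each hospital among patients with comparable fixation.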